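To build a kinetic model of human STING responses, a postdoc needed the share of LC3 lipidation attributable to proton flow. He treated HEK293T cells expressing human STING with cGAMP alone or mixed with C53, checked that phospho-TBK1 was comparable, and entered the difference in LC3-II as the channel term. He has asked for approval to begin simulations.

Simulations run now could credit the channel with lipidation that was lost through blocked trafficking. When mixed with agonist, C53 can detain STING in pre-Golgi puncta that remain able to activate TBK1, so matching phosphorylation offers no reassurance. He should refit using cells that receive C53 at the microscopically determined Golgi peak, before lipidation gets going, with confocal evidence that STING arrives there and moves on. The effect is not consistent across laboratories, so he should check STING's location under both schedules in his own line.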